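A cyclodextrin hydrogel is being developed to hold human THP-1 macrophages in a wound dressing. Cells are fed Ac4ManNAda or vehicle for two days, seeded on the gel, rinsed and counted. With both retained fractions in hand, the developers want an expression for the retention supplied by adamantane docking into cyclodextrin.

A retained fraction combines docking with the cell's own adhesiveness, and the tag may change both. In RAW 264.7 macrophages, Ac4ManNAda alone raises CD11b and brings CD86 and F-actin near lipopolysaccharide-induced levels, without inducing nitric oxide.

Let B be baseline retention, A the activation increment and R recognition. Assume they roughly add, and that cyclodextrin leaves B unchanged. Vehicle cells then give B, while labeled cells on cyclodextrin gel give B + A + R. The obvious subtraction leaves A + R.

On plain gel, labeled cells give B + A. Therefore, using one labeled batch:

R = labeled on cyclodextrin gel − labeled on plain gel.

A = labeled on plain gel − vehicle on plain gel.

Preblocking the gel with amantadine should remove much of R.

To trace A, omit cyclodextrin and measure those markers relative to vehicle after Ac4ManNAda, amantadine or adamantanecarboxylic acid (up to 800 µM), fivefold ManNAc, or dose-matched Ac4ManNAc. Responses to free tags but not control sugars point to adamantane. The evidence covers one mouse line, so A must be measured in THP-1 cells, using endotoxin-tested reagent.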